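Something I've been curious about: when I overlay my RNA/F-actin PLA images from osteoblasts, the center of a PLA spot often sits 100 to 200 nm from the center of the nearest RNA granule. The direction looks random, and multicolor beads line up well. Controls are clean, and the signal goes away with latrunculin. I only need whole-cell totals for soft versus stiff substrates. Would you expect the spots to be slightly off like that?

Yes, an offset of 100 to 200 nm is what I would expect, and it won't affect your whole-cell totals. The random direction and well-aligned beads argue against a registration error, while the clean controls and loss with latrunculin support a real, F-actin-dependent signal.

The spot you see is a rolling-circle product, a long strand of DNA that collapses into a ball several hundred nanometers across. It is tethered at one end and can settle to any side, so its center needn't sit over the site that started it. The antibodies and oligos add a few tens of nanometers. The contact with actin may also lie at the edge of the granule, or on a part of the RNA away from most of the label, and locating both centers adds a little error. The roughly 40 nm proximity limit applies to forming the circle, so it doesn't constrain where the finished spot is centered.

I would carry on counting as you are, without requiring overlap with a granule, since that would discard real events. If you ever want to assign spots to granules, allow a radius of about 300 to 400 nm, and check the chance rate by shifting one channel a couple of micrometers within the cell.

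What matters more for your comparison is that osteoblasts usually spread more and build more stress fibers on stiff substrates. Record cell area, RNA granule number and F-actin intensity alongside the totals, so you can tell whether a larger share of the RNA is near actin or there is simply more of each. Take z-stacks through the entire cell at about 0.3 micrometer steps and count in 3D, because the rounder cells on soft substrates lose more spots in a single plane or projection. Process both substrates together with the same detection settings, and include a negative control on each, since gels can hold reagents and give different backgrounds.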